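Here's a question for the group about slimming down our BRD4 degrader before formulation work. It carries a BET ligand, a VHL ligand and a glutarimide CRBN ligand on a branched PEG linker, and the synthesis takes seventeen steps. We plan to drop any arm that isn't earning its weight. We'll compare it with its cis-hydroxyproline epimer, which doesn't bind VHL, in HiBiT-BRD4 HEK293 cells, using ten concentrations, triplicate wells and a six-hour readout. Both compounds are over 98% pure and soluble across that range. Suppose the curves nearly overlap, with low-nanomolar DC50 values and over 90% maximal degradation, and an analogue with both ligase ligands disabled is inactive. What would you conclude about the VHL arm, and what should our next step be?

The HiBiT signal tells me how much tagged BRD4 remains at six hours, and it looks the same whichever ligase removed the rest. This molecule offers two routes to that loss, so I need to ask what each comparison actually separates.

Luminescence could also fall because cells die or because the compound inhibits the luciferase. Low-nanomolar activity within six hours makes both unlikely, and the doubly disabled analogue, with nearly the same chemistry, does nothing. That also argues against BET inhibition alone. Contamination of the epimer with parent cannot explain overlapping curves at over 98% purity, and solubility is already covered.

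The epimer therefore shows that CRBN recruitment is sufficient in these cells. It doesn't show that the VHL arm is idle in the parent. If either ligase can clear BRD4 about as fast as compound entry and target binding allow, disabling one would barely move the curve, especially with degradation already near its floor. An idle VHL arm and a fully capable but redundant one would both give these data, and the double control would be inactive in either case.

Are those the only explanations, though? Both assume that changing the stereocentre changed nothing except VHL binding. The horizontal axis records what we added to the medium, and a large, flexible molecule's uptake can be sensitive to small changes in conformation. If the epimer is more available inside cells, its CRBN route could be driven hard enough to conceal the loss of an important VHL route.

That is a possibility I cannot confirm or size from these curves. It does mean that idle, redundant and strongly contributing arms are all compatible with the result. Methylating the glutarimide would produce yet another molecule with unknown uptake, so it wouldn't separate them cleanly.

What I need is the same compound with and without access to VHL. Excess free VHL ligand can provide that in the reporter cells we already have.

I would report the VHL contribution as unresolved and cut nothing yet. Our next step should be to titrate the unchanged parent with and without pretreatment with 20 µM VH298, following the time course as well as the six-hour endpoint. A VHL-only degrader alongside would confirm that the blockade works. A rightward shift or slower loss would show that VHL contributes. I am confident in this reading, without knowing how large that contribution will be.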